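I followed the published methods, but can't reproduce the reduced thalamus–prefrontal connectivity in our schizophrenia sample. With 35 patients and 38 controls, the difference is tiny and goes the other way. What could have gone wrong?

Possibly nothing went wrong, and my first bet is sampling variation. With 35 patients and 38 controls, you have only about 55% power for a standardized difference of 0.5, and the 95% confidence interval extends roughly 0.47 either side of your estimate. Calculate that interval first. If it includes a plausible reduction, your result is inconclusive. If it excludes the published effect, remember that early estimates are often inflated, although this finding has replicated well enough to justify some checks.

The quickest is to map thalamic connectivity across the whole cortex in each group. Controls should show clear coupling between mediodorsal thalamus and prefrontal cortex. If they don't, inspect registration, thalamic signal quality and whether the seed spills into the ventricles. Patients typically also show increased thalamic coupling with sensorimotor cortex. If that appears, your pipeline and group labels are probably sound. A whole-thalamus seed or broad prefrontal mask can dilute the reduction, so try a mediodorsal seed and the authors' own masks, checking the fit in patients with enlarged ventricles.

Next I would look at motion and global signal. Patients often move more, and shared movement or breathing artifacts can raise their correlations enough to hide a reduction. Compare mean framewise displacement between groups, then rerun without people averaging above about 0.25 mm or retaining under five minutes after censoring. If you censored, also check whether the proportion of frames retained differs by group or tracks connectivity, since heavily censored people can have ordinary mean motion in the frames that remain. Run the analysis with and without global signal regression, which can shift group differences considerably. Ask the authors for their code, since papers often omit such details.

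Finally, compare the samples on illness duration, medication, age and eyes-open versus eyes-closed scanning, because drowsiness strongly alters thalamocortical coupling. Adjust for age, sex and motion, but avoid subgroup hunting at this size.

Fix this short list of checks beforehand and report them all. If the result stands, run your pipeline on a public dataset such as COBRE. Finding the reduction there would point to your sample or acquisition, and your estimate would still be worth publishing.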